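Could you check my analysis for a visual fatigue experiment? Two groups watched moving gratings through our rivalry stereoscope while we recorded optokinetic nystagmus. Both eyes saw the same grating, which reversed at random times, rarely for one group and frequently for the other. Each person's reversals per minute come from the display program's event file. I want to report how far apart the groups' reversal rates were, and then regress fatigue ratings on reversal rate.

A hasty correction for detector error would distort rates that are already exact, widening the group gap and flattening the fatigue slope.

That correction belongs to experiments in which perceptual switches are inferred from nystagmus. There, false detections can lift low rates while missed switches pull down high ones, so the measured gap tends to be too small. Your reversals were physical events counted by the program that produced them. Nothing had to be detected, and a blink or a lost pupil cannot add or remove an entry.

Go ahead with the ordinary analysis.

1. Divide each person's logged reversals by the presentation time.
2. Report the two group means and their difference directly.
3. Plot fatigue against logged rate, marking group membership, and fit your regression with one row per participant.
4. Inspect the residuals and give the slope with its confidence interval. If the rating scale has only a few levels, use an ordinal model.

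State in your methods that the rates describe the stimulus and were taken from its event file.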